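A control envelope protein, VSV-G, is meant to correct viral entry assays for how well each cell line supports the test particle. Yet some lines resist VSV-G while admitting other envelopes, probably because its own route is blocked. Dividing by it then inflates every score. Any control with a biology of its own can write that biology into a ratio.

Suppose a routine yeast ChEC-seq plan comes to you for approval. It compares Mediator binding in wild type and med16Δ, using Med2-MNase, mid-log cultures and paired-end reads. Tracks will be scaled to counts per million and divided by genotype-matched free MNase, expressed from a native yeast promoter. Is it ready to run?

Here genotypes replace cell lines, and free MNase replaces VSV-G. The error can run the opposite way, however, because a Mediator deletion can raise free MNase's abundance and its cleavage signal, even after scaling. Retained Med2 would then look lost. Amend the plan as follows.

1. Compare fusion and free-MNase levels between genotypes by western blot, and superimpose the scaled control tracks.
2. If levels or tracks differ, switch the reference to transcription end sites, which are open to the enzyme but should carry no Mediator.
3. Within each library, sum the 500 bp upstream of each gene's start (U) and the 500 bp centred on its end (T).
4. Compare log2(U/T) between genotypes over predefined gene sets.
5. Plot the same score for free MNase, without dividing or subtracting. It should be low and similar in both backgrounds.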